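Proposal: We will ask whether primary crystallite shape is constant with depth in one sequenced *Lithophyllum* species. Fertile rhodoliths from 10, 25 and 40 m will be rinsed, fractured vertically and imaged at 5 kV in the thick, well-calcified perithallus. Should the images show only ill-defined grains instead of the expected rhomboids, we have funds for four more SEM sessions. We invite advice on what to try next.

Review: The natural response would be a thinner coating or a better microscope. But all the images are to come from one tissue, apparently chosen for its bulk. If a feature is poorly expressed in the region sampled, sharper pictures and more replicates only make the wrong description more convincing.

Perithallial crystallites in *Lithophyllum* often look like irregular granules in plants that have good rhomboids elsewhere. They may have dissolved and recrystallized, though this is unproven. The applicants could spend all four sessions and report that the species is granular at every depth, without having examined its clearest plates. Moving up to the young epithallus is unlikely to help much, since it shows them only occasionally. Against intuition, the best walls are hypothallial.

I would return to the same fractures and find buried conceptacles at low magnification. The prostrate cells overgrowing their roofs, near the pore canal, form a secondary hypothallus. An intact basal layer would also serve. Score the outermost wall layer between filaments, face-on and in several cells, looking for rhomboids of 0.3–0.4 µm. The evidence is qualitative and other groups have had mixed results, so spend the first session comparing both tissues within specimens. If the difference holds, use hypothallus alone for all three depths.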